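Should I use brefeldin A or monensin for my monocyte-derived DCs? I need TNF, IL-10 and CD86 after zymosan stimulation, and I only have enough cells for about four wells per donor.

Use brefeldin A, which traps TNF more completely than monensin. I'd keep it out of the wells for IL-10 and CD86, though. IL-10 comes later and stains weakly, while either inhibitor can blunt the rise in surface CD86.

With 50,000 to 100,000 cells in 200 µL per well, I'd set up the following:

1. Leave the first well unstimulated, adding brefeldin A and harvesting alongside the second.
2. Give the second zymosan (try 25 µg/mL), add brefeldin A at 5 µg/mL after one hour, and harvest at five to six hours for intracellular TNF.
3. Leave the third unstimulated for 20 to 24 hours without inhibitor.
4. Give the fourth zymosan for 20 to 24 hours without inhibitor. Stain this pair for CD86, and freeze their supernatants for IL-10 and TNF measurement by ELISA or bead array.

If you don't need to know which cells make TNF, skip the inhibitor altogether and run the overnight pair in duplicate. If you need intracellular IL-10, add brefeldin A to the overnight pair from about 8 hours onwards, accepting some underestimate of CD86.

Vortex the zymosan just before dispensing because it settles quickly. Include an Fc block and viability dye, and make compensation controls with beads to save cells. Ingested zymosan alters scatter and autofluorescence, so keep a little of the stimulated sample unstained.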